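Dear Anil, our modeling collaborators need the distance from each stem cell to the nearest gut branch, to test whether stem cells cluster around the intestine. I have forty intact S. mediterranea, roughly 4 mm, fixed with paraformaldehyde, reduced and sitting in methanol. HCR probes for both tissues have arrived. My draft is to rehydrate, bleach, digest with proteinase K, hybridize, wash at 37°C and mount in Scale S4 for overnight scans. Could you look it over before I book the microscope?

I would make three changes, because any interior cells you miss will distort the very distances you need.

The biggest preparation change is to replace digestion with DEEP-Clear S1. Once the animals are bleached, soak them for 30 minutes at 37°C, wash in 5× SSC with 0.1% Triton X-100, and proceed to prehybridization. Proteinase K would get label further in, yet cells might remain too weak to outline. S1 delivers depth and brightness together, and keeping the enzyme as well buys you nothing.

Next, move the post-hybridization washes to about 23°C, using four 30-minute changes of HCR wash buffer. Expect around three times as much signal. As this relaxes stringency, bring along irradiated worms to test the stem cell probe, plus a sample without probes.

Finally, drop Scale S4, which would erase your staining. ProLong Glass also prevents drift overnight.

This approach has had little independent testing. Before exporting coordinates, examine individual sections beside the gut, see whether cell intensity falls with depth at fixed settings, and mark cells manually there to check the software's detections.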